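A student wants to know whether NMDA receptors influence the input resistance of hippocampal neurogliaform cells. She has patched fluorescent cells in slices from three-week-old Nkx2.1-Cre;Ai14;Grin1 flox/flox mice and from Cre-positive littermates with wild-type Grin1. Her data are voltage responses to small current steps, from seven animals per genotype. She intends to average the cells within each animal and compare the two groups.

Cre recombines the reporter and the target gene separately. If a fraction f of labeled cells loses the receptor, and loss shifts their resistance by d, the pooled shift is f × d.

Under Htr3A-Cre, roughly half of labeled neurogliaform cells retain NMDA/AMPA ratios in the control range, so pooling gives about d/2 and cells need individual classification. These mice carry Nkx2.1-Cre, which removes synaptic NMDA current almost completely in this cell type. Thus f is near 1, and the pooled shift approximates d. She should compare the animal averages as planned.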